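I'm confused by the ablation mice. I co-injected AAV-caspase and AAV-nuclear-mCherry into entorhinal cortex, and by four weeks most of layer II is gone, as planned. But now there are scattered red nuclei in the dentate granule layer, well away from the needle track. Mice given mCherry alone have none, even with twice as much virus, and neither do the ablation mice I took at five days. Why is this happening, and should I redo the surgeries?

My best bet is that dying layer II neurons are passing vector to their targets. Granule cells receive the perforant path, and intact AAV released from degenerating terminals could transduce them. That mechanism needs testing, but the double-dose control argues against simple leakage or routine transsynaptic spread, and the timing fits a dependence on cell death. Don't redo the surgeries yet, since the same recipe will probably give the same result.

The next possibility is that you're seeing microglia containing mCherry debris or autofluorescent material, which should look lumpy and favour the molecular layer. Less likely, granule cells have taken up mCherry protein itself.

Start by staining spare sections for Prox1 and Iba1 with DAPI, and take confocal stacks that include an unused channel. Signal in Iba1 cells or across several channels suggests debris, which you can simply exclude. If the red fills Prox1-positive nuclei, run RNAscope for mCherry, with mCherry-only brains and an RNase-treated section as controls. Transcript in granule cells means the vector arrived, while its absence, with good signal in surviving entorhinal cells, favours protein transfer.

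If the vector moved, the caspase vector may have too, which matters if you need an intact dentate. Probe for its transcript, stain for cleaved caspase-3, and compare granule cell counts with controls. Include a two to three week time point if you can, because dead cells are cleared quickly. A Cre-dependent caspase should be harmless there unless granule cells express Cre or also receive a Cre virus. Denervation alone causes dentate gliosis, so that won't establish direct toxicity.

If the dentate is intact, keep the cohort, report the labelling, and map injections by layer II loss rather than mCherry. If it is damaged, use Cre-dependent caspase in a layer II driver line with no dentate expression, or fall back on a small NMDA lesion, which avoids virus but sacrifices layer specificity.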